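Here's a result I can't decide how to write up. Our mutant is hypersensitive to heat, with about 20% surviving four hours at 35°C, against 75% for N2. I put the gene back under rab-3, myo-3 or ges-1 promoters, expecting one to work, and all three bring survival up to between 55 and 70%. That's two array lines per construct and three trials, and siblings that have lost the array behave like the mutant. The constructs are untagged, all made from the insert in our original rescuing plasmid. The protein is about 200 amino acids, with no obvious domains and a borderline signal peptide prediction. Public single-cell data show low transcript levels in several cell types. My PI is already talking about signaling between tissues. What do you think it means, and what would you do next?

My first suspicion is that the three constructs aren't as tissue-specific as their promoters. The siblings show that rescue depends on the array, but nothing yet shows where the gene is expressed. I'd consider these explanations, in order:

1. The shared insert drives its own expression. If it's genomic, introns or flanking sequence could contain enhancers, and a little expression from a multicopy array may be plenty for a gene that's normally low. Intronic GATA sites, for example, may add intestinal expression, so all three could be rescuing from the gut.
2. All three arrays leak into one tissue. Vectors with the unc-54 3' UTR, for example, often express in the posterior intestine.
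3. The protein is secreted and works from any source. This is plausible at that size, but a borderline prediction is thin support.
4. Overexpression in any one tissue protects the animal independently of the gene's normal role.

I'd start by checking exactly what's in the insert, including any neighboring or nested gene, and injecting it without a promoter, in the same backbone and at the same concentration. Include a marker-only control. If the promoterless insert rescues, the present experiment can't identify the site of action. If it doesn't, an enhancer could still be acting through your added promoters. Scan both strands of any introns for TGATAA, though such short motifs are common by chance and only suggest where to look. While those lines grow, cross your existing arrays into N2, where extra heat resistance would point to the fourth explanation.

Next, rebuild with cDNA and synthetic introns followed by SL2::GFP, so you can see where it's expressed, and use a low dose or, better, single-copy insertions. Image whole animals at a long exposure beside age-matched untagged controls, since dim gut signal is easily dismissed as autofluorescence. If only one tissue rescues, you have your site.

If all three still work with no stray expression, test secretion directly. Delete the putative signal peptide, checking that the protein is still made, and see whether a functional C-terminal mCherry fusion expressed in muscle accumulates in coelomocytes. Loss of rescue without the peptide, together with coelomocyte uptake, would give your PI a good case. Tissue-specific knockout would then identify the normal source.

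For now, I'd write that "expression from rab-3, myo-3 or ges-1 promoter constructs each substantially restored heat survival," and keep signaling between tissues as a possibility in the discussion.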